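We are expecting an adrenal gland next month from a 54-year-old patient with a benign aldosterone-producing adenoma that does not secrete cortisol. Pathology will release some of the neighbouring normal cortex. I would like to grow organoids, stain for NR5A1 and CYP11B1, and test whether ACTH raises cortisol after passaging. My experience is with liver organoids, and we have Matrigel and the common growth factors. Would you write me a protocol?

Cortisol readings from passaged organoids come from the cortical cells that survive each transfer, and the culture format largely decides how many do. In Matrigel, adult human adrenocortical cells grow adherently and most are lost at passaging. In suspension, they self-assemble into passageable organoids. Leaving out the matrix is therefore the most important change from your liver routine.

1. Coat 24-well plates with 1.6% Pluronic F-127 in PBS for 2 hours at room temperature to prevent attachment. Wash twice with PBS.

2. Prepare advanced DMEM/F-12 with 1× B27, 1× GlutaMAX, 1% penicillin-streptomycin, 100 µg/mL Primocin, 10 mM HEPES, 1.25 mM N-acetylcysteine, 10 mM nicotinamide, 500 nM A83-01 and 5 µM Y-27632.

3. As starting doses, add 500 ng/mL R-spondin1, 200 ng/mL WNT3A, 50 ng/mL EGF, 100 ng/mL FGF10, 25 ng/mL FGF7 and 50 ng/mL FGF2. Initial growth needs WNT3A and EGF, while structural integrity needs the FGFs.

4. Cut the cortex into 2–5 mm³ pieces and digest in 500 µL collagenase I at 1,000 U/mL for 30 minutes at 37°C. Quench with 10% FBS and filter at 70 µm.

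5. Seed 30,000 cells per well in the medium, with no matrix. Incubate at 37°C in 5% CO2, changing the medium every 3 days for up to 10 days.

6. Count the cells at every passage, and try using those counts to set this donor's split ratio and timing. Expansion is rapid until about passage three and then slows markedly.

7. Stain some organoids, and compare cortisol in ACTH-treated and vehicle-treated wells. Expect mainly NR5A1-positive, CYP11B1-positive cells, without cortical zonation, and higher cortisol with ACTH.

Have the coated plates ready on the day of surgery, put all the cells into suspension, and book the staining and ACTH test for no later than passage three.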